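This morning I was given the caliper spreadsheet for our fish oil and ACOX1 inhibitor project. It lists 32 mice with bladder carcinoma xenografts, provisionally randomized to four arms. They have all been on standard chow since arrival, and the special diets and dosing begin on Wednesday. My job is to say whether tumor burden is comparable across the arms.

Can I take size at face value? It becomes doubtful once fish oil and the inhibitor have had a chance to kill cells and leave fluid, necrosis or stroma in their place. These mice have received neither, so nothing should make tumor composition differ by arm. Calipers are the right tool for today's question. I'll calculate each volume as length × width² / 2, plot the individual values by arm, and compare their means and spreads. If those are similar, I'll confirm the allocation.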